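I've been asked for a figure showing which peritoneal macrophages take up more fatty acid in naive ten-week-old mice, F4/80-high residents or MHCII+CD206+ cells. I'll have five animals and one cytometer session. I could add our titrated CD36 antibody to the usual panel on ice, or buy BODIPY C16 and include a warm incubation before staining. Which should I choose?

The first route tallies what is present at one site and infers how busy it is. But a tally grows with length of stay, so slow turnover can pass for high output. That is the trouble with counting side-by-side sister astrocytes as new divisions: the pairs outlast proliferation, probably because they stall together.

My site would be the cell surface, and I would miss any CD36 waiting inside. That may be why the stain fails for these subsets, since MHCII-high cells put up more within 20 minutes at 37 °C. The direction isn't something I could deduce, but it is known. MHCII+CD206+ cells are smaller and stain lower, yet take up more BODIPY C16. My figure would credit the wrong population, however tight its error bars.

I'll take the second route: 5 µM probe in RPMI with 0.5 mM BSA, 20 minutes at 37 °C, two cold washes, then subset staining and paired comparisons. Adding 5 nM TMRM should show higher mitochondrial potential in the small cells. For further support I'll use CPT1A in a permeabilized aliquot and available Cd36/Pparg transcript data.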